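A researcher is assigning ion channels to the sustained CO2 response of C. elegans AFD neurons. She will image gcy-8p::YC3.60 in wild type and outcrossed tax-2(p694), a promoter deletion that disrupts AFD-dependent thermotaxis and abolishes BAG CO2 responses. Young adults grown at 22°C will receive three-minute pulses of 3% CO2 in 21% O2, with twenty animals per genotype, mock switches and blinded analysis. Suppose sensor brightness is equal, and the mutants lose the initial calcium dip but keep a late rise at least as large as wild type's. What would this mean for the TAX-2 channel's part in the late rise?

The inference to be tested is that a response surviving in a mutant does not need the mutated gene. That holds when the product is absent from the recorded cell, so the task is to establish that the rise is real and then ask what p694 removes from AFD.

Carbon dioxide acidifies cytoplasm, and YC3.60 is sensitive to pH. However, acid preferentially quenches the yellow acceptor, lowering the ratio, so it is a poor explanation for a rise. Equal brightness argues against altered gcy-8 promoter activity distorting the comparison, while mock switches cover flow artefacts and oxygen is held constant. The rise can reasonably be treated as calcium. Its size says less, because removing an overlapping dip, or lowering resting calcium, could enlarge the fractional change and conceal a reduced influx.

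The allele is the harder problem. It removes regulatory sequence but leaves the channel's core coding region, so its severity can vary between cells. Abolished BAG responses establish nothing about how much protein AFD retains, and thermotaxis could fail with only partial channel loss. The missing dip does suggest that AFD is affected. Yet a dip plausibly reflects closure of channels open at rest, and a depleted population might supply too little resting current to show one while still admitting calcium during minutes of stimulation. Even without any TAX-2, its partner TAX-4 can form working cGMP-gated channels alone. Neither more animals nor blinding separates these possibilities from a truly independent pathway.

The result would therefore show that the dip needs normal tax-2 expression and that the late rise survives p694, leaving the channel's part in that rise unresolved. I am confident of this limit, although residual channel activity is only a risk. Before assigning the rise elsewhere, she should repeat the imaging in a tax-2 coding null and a tax-4 null. Loss in either would implicate the cGMP-gated channel, whereas persistence in both would justify calling it dispensable.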